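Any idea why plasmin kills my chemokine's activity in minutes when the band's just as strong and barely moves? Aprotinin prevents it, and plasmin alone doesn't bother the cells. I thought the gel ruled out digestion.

Plasmin is almost certainly clipping a few residues off one end, which a gel can easily miss. It cuts after lysine and arginine, and aprotinin protection fits proteolysis.

- N-terminal clipping is my first guess, because that end activates the receptor.
- C-terminal clipping can remove basic residues that bind glycosaminoglycans, which matters most if your assay depends on surface presentation.
- An internal nick could be hidden by disulfides if your gel was nonreducing.

Get intact masses, with and without reduction, at 0, 2, 10 and 30 minutes, stopping with 1% formic acid. The mass loss should locate the cut, with Edman sequencing as a fallback. Mutating that site can confirm the cause, provided the undigested mutant still signals. To preserve activity meanwhile, add aprotinin before the chemokine meets plasmin.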